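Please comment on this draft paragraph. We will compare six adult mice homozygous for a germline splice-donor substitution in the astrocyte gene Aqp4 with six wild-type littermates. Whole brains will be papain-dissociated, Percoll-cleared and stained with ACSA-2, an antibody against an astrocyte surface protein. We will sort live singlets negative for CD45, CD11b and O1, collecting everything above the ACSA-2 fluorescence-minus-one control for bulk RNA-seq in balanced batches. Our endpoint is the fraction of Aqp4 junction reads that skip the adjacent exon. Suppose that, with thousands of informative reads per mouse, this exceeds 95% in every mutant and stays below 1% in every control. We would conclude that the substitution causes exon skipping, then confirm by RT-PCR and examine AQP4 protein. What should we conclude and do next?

The main thing to ask is whether anything between the brain and the read count could manufacture that difference. Sorting on a marker works for a comparison when the mutation leaves the marker alone, so I would first worry about selecting different cells in the two genotypes. From my knowledge of the reagent, ACSA-2 recognizes ATP1B2 and is routinely used after papain digestion, so capture does not depend on AQP4. An indirect change in staining is possible, but you collect everything above the control boundary, and a modest shift in astrocyte subtypes could hardly turn under 1% skipping into over 95%.

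Contaminating cells and dissociation stress would matter if you were interpreting expression across the transcriptome. Here, however, the endpoint is a ratio within one gene. Cells lacking Aqp4 contribute nothing to it, and any others that express it carry the same germline allele. Stress from the preparation is shared by the littermates, which show almost no skipping, and balanced batches prevent processing day from standing in for genotype.

RNA decay deserves a closer look, because sequencing measures the transcripts that survive. If the damaged donor also produced unstable intron-retaining or cryptically spliced RNA, the skipped form could be overrepresented. That would affect a claim that 95% of all splicing events skip the exon, but you are claiming only that the substitution causes skipping. With thousands of informative reads per mouse, neither sampling noise nor a few residual transcripts is a credible explanation. A linked variant is formally possible, but is far less plausible than a damaged donor beside the very exon that disappears.

None of these objections undermines the design. Given those results, I would conclude with high confidence that the substitution causes skipping of the adjacent exon, and that the skipped form dominates the measured Aqp4 junctions in these cells. Keep the paragraph as written and proceed to RT-PCR and AQP4 protein analysis, which will confirm the product and show what it means for the protein.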